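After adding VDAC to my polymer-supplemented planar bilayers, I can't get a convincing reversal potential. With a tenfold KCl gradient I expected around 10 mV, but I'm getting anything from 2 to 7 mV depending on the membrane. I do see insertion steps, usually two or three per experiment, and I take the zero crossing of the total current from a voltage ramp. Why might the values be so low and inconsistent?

My best bet is that your zero crossing includes more than open VDAC. Ramps beyond about 30 mV encourage its closed states, which often prefer cations, and with only two or three channels, one closure pulls the reversal potential down considerably. Hold near 0 mV until they reopen, then use brief steps between -20 and +20 mV, discarding stretches with closures.

Next is leak, which drags the crossing towards zero. A leak equal to the channel conductance halves the value, although that would mean an obvious few nanosiemens here. Subtract a current-voltage curve recorded before insertion. If that curve shows a leak and your blend is DPhPC/PBD-PEO, try pretreating a clean film with hexadecane alone in pentane, since silicone oil can make these hybrids leaky.

Offsets can also contribute several millivolts. Use matched 3 M KCl agar bridges, null in symmetrical solution and recheck afterwards. Ramps add capacitive current too: 100 pF at 100 mV/s gives 10 pA, worth about 2 mV. Fixed voltages remove this.

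The quickest test is to measure full-sized insertion steps at several holding voltages and plot their amplitude against voltage, which excludes both leak and capacitive current. If that line crosses near 10 mV, the total current was misleading you.

If it stays low, check both baths with a conductivity meter, because ruptures and refolding mix them. Then repeat without polymer, using the same VDAC and the concentrations behind your expected value. A reproducible difference would suggest a real polymer effect.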